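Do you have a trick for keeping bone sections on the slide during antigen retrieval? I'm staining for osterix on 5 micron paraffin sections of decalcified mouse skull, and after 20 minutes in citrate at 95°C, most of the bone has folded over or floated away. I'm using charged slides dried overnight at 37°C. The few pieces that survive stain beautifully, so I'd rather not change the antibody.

Turn the temperature down and retrieve for longer. Put the slides in the same citrate buffer, pH 6, in a sealed Coplin jar in a 60°C water bath overnight, then let them cool in the buffer. Near boiling, bone collagen shrinks and pulls away from the glass, and thin skull has little area to hold on with.

Your drying step is also mild for bone. Drain the sections upright so no water stays trapped underneath, dry them overnight as usual, then bake at 60°C for one to two hours before dewaxing. You can bake the slides you have already cut. Keep gelatin and other adhesives out of the flotation bath, since they interfere with the charged surface, and wash by gentle immersion.

If sections still lift, try a stronger adhesive slide, such as TOMO, or chrome alum gelatin coating on plain glass. A block that feels gritty when cut probably retains mineral, so give future skulls longer in EDTA.

Should the osterix signal weaken, try 70 to 80°C for one to two hours. The fallback is 0.1% trypsin for 10 to 20 minutes at 37°C, although not every epitope responds to enzymes. Compare these on a few spare baked sections, using your surviving pieces as the benchmark for nuclear staining.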